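# Detecting NMDA receptor influx that cell-body imaging misses

When you use blockers to find the source of a calcium rise, imaging only cell bodies can miss NMDA receptor influx. In cultured rat cerebellar granule cells, the somatic rise evoked by 7.5–10 µM tetrabromobisphenol A (TBBPA) is unaffected by MK-801 and abolished by blocking ryanodine receptors with ryanodine plus bastadin 12. Yet the compound also drives NMDA receptor-dependent influx, which can roughly double ⁴⁵Ca uptake and continues when store release is blocked.

One possible explanation, not yet shown, is that influx occurs mainly in dendrites. Alternatively, slow, well-buffered influx may accumulate tracer while barely changing free calcium, so neurite imaging could miss it too. Uptake detects it either way.

Test several concentrations, and verify negative somatic MK-801 results with ⁴⁵Ca uptake. Pretreat for five minutes with no blocker, 0.5 µM MK-801, store blockers (200 µM ryanodine plus 2.5 µM bastadin 12), or both treatments. Confirm that MK-801 blocks the response to 100 µM glutamate. Compare fluo-3 fluorescence as a percentage of baseline at one and five minutes, since block may be clear only later.

For uptake, add 1 µCi ⁴⁵CaCl₂ with the compound to each well of four million cells. After ten minutes, wash with ice-cold calcium-free medium containing 2 mM EGTA, dissolve in 0.5 M NaOH, and count by scintillation. Calculate evoked uptake by subtracting the matching vehicle or blocker-alone control. MK-801 alone roughly halves basal uptake, and the store blockers alone raise it by about 70%, an increase that MK-801 also blocks. Whole-well fluorescence can add support, but it drifts, varies, and is not proven better than somatic imaging.

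This blind spot is established for acute TBBPA exposure in these cells, in buffer without added magnesium. Whether it extends to other neuron types, physiological magnesium, or other compounds is not established. Somatic imaging does detect NMDA receptor involvement with 25 µM TBBPA or 100 µM glutamate, and it suffices when only somatic free calcium matters.

Decide at each concentration:

- If MK-801 reduces the somatic rise, report NMDA receptor involvement.
- Otherwise, measure uptake. If MK-801 reduces evoked uptake, report influx that imaging missed.
- If it reduces neither, report no detectable NMDA receptor contribution.
- If you cannot measure uptake, report the somatic result and leave influx unresolved.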